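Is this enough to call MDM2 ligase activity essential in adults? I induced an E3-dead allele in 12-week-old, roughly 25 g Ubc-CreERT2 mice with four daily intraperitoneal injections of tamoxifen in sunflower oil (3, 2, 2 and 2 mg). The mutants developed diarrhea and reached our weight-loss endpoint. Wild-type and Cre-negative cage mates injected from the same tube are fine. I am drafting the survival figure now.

Calling it essential could mistake an injection-dependent injury for a lethal genotype. Abdominal tamoxifen in oil probably stresses the gut just as p53 builds up. Your cage mates lack that sensitization, so their health cannot clear the procedure.

With approval, give a few new mutants those same doses subcutaneously. Weigh daily, examine intestines on days 5 and 10, and confirm that recombination and p53 accumulation match your first cohort. The supporting evidence is sparse, so this check matters. If equally switched mice stay well, the genotype is survivable.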